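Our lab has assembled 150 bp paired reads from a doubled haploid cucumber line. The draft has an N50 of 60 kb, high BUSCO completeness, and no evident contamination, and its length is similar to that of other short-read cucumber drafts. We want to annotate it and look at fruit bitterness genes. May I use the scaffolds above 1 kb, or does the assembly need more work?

Go ahead and annotate those scaffolds. A length cutoff can disguise a bloated, incomplete assembly when a heterozygous diploid's alleles have been assembled as separate fragments, a concern from about 1% heterozygosity upward. Your doubled haploid has two essentially identical chromosome sets, so that cause is absent and you need no parameter sweep to look for it.

Mask repeats, predict genes with cucumber transcripts and proteins as evidence, and inspect the bitterness loci by hand. Keep the shorter scaffolds available to search if an expected gene is incomplete or missing.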